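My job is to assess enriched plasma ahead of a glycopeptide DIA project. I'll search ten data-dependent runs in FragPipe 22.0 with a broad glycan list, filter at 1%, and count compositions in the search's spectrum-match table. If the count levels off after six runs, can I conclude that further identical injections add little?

A plateau can be manufactured when a rigid requirement keeps rejecting the same kind of true positive. Demanding extra protein from cells engineered to express the repressor CRY1 can discard working clones, possibly because feedback lowers its abundance.

The corresponding hazard is FragPipe 22.0's default glyco-N-DIA library export, which drops glycans lacking UniMod identifiers. Extra runs can't complete that library, one reason to search DIA directly in Byonic for depth. But the loss needs an export step, and my counts come from the search table, where those glycans are still present.

A plateau would therefore mean diminishing returns for this acquisition and search. I'll plot cumulative compositions against run number and read the curve normally.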